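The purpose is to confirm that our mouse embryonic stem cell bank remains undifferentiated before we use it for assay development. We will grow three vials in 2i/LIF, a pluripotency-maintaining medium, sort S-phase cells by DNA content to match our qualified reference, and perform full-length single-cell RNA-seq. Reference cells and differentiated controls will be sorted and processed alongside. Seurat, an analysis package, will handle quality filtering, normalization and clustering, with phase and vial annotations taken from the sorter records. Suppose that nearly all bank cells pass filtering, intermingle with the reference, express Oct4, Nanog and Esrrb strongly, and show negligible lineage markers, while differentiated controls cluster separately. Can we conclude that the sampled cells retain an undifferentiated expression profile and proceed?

Sorting for S phase could hide differentiated cells, since these usually cycle more slowly. If about 60% of stem cells and 20% of differentiated cells are in S phase, a culture that is 5% differentiated would appear about 2% differentiated after sorting, and cells that had stopped dividing would be missed. That would matter for an exact purity figure for the whole bank. The stated conclusion concerns the sampled cells, however, and the reference passes through the same gate.

Shared cell-cycle expression might also make unlike cells cluster together. Yet it involves a few hundred genes, mostly varying severalfold, whereas differentiation changes thousands and lowers Nanog and Esrrb by tenfold or more. The differentiated controls were sorted the same way and still separate, so neither the gate nor normalization has erased the relevant difference. Seurat's relative cell-cycle scoring can assign misleading phases within a pure S-phase sample, but these labels come from the sorter, so that problem does not arise.

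Quality filtering or transcript dropout could conceal an abnormal subset. Nearly all cells pass, which leaves little room for a discarded population. Even if a given lineage transcript were missed half the time, five such markers would all be missed in only about 3% of differentiated cells, assuming roughly independent losses. Those cells would also need to retain strong Nanog and Esrrb, which fall early on leaving the naive state. Processing everything together limits batch effects, which in any case tend to separate matching samples rather than create this agreement.

The reference match, strong pluripotency expression and distinct controls all point the same way, and none of the possible distortions is large enough to explain them. With the results described, it can be concluded with high confidence that the sampled cells from the three vials retain an undifferentiated expression profile, and assay development can proceed.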